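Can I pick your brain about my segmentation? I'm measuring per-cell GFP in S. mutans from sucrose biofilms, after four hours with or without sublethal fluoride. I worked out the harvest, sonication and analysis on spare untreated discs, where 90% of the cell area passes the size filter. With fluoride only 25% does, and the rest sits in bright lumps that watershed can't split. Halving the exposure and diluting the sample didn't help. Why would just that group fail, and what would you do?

Most likely fluoride has toughened the biofilm, so a harvest tuned on untreated discs leaves real aggregates. Within hours, stressed S. mutans makes more GbpC, a surface lectin that appears to tie cells to the existing glucan. Altered glucan matrix or DNA released by stressed cells could also contribute. Your exposure and dilution tests argue against saturation and crowding, so I'd fix the preparation before touching watershed. Don't compare GFP yet, because the size filter may be discarding the most responsive cells.

First inspect the lumps in phase contrast and a short z-stack, alongside same-day controls. Thick clusters suggest matrix, while tangled strings suggest chains that haven't separated. The lectin's role isn't certain at your dose, so grow broth cultures with and without fluoride, add high-molecular-weight dextran to 100 µg/mL and swirl for up to two minutes. Faster clumping with fluoride supports it.

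Then sonicate both groups for one, two and four times your usual duration, in bursts on ice. On separate aliquots, try dextranase (plus mutanase if available) or DNase I (about 100 µg/mL, with magnesium) for 30 minutes at 37°C before sonication. Add chloramphenicol to stop new GFP synthesis meanwhile. Choose the gentlest method that brings the fluoride pass rate close to controls without increasing propidium iodide uptake or dimming control GFP, and use it for both groups.

For chains, segment on phase contrast or a wall stain using Omnipose. If lumps persist, take confocal stacks and measure GFP per cell volume, using an independent stain for the mask, since stacked cells look artificially bright in widefield.

Give both groups equal time in aerated, neutral buffer before imaging, too. Fluoride acidifies the cytoplasm, which dims GFP regardless of expression.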